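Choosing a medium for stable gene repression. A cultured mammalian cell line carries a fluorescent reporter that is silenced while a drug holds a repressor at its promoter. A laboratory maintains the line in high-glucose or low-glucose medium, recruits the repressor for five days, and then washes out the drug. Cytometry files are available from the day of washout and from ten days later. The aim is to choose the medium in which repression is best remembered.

Begin with the files from the day of washout. A later dark fraction compares memory only if the cultures were comparably silenced at release, and nutrients may change that starting point. In fission yeast, limited evidence indicates that low glucose and git3Δ both weaken silencing of a TetR-Clr4-SET reporter before release, although they lower the anti-silencing factor Epe1 and increase spreading at a native boundary. Whether mammalian cells have a similar defect must be checked directly.

Fix an off gate at the 99th percentile of nonfluorescent cells, and overlay the complete starting distributions with silenced and unsilenced controls. If the media give matching baselines, calculate retention = final off fraction / initial off fraction. Plot it against doublings as well as days, because slow division can prolong apparent silence.

If one baseline is shifted, report a difference in initial silencing and do not rank the media for memory. Cells that barely pass the gate may carry different chromatin from deeply repressed cells. Dividing does not remove this difference, and the ratio becomes unstable when few cells start off.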